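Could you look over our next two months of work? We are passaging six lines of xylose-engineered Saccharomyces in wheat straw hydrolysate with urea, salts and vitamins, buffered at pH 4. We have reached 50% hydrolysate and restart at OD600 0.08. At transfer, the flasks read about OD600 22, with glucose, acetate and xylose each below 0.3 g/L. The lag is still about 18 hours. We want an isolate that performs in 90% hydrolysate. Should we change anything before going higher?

Keep your present medium and continue the ramp.

Cheap medium becomes a concern when cultures stall at low density with xylose left over. Xylose is used late, so those passages probably favour survival and a quick start while doing nothing for xylose use. That would justify moving most lines into yeast extract. Your flasks contain less than 0.3 g/L xylose at transfer, so every passage already includes the phase you need.

1. Continue restarting at OD600 0.08. A heavy inoculum could withstand the inhibitors without adapting.
2. Transfer when growth levels off, and keep measuring the sugars at that point.
3. Increase the hydrolysate whenever lag and final density stop improving, until you reach 90%. Keep the buffer, because acetate consumption raises the pH.
4. Pick colonies from all six lines and test them in 90% hydrolysate with your usual supplements.
5. Choose by residual xylose and final biomass, then use lag to separate the finalists.

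Revisit the supplements only if a stronger hydrolysate gives persistently low plateaus with xylose remaining.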